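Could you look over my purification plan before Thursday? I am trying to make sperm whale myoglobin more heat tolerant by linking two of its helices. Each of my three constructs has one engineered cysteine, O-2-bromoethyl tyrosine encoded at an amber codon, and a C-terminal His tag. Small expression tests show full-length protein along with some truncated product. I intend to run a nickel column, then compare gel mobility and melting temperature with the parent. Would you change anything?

Keep your plan. His tagging with nickel purification is a concern when the staple uses chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, because those constructs can form dimers and oligomers even at good sites. Your electrophile is O-2-bromoethyl tyrosine, which is less reactive and has worked with His tags, so there is no reason to reclone.

Bind, wash and elute from nickel as usual. The truncated chains lack the C-terminal tag and should wash through. Then run each variant beside the parent on SDS-PAGE, confirm the link by intact mass, and measure the melting temperatures.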